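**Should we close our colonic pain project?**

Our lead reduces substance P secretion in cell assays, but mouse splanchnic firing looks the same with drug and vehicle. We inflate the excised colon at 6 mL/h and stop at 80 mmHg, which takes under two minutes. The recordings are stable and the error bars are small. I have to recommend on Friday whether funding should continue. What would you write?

**Best answer:** Firing during such short inflations has no detectable substance P component, so your data cannot justify closure. Long, high-pressure distension exposes one worth about a third of the response.

Recommend one more experiment. At 1 mL/h, take two baselines to 40 mmHg, treat, then distend to 120 mmHg over roughly 10 minutes. Scale firing above rest to the second baseline's peak increase, and compare areas across vehicle, lead and 10 µM aprepitant groups. The protocol is only lightly validated, so count a null against your lead only if aprepitant works.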